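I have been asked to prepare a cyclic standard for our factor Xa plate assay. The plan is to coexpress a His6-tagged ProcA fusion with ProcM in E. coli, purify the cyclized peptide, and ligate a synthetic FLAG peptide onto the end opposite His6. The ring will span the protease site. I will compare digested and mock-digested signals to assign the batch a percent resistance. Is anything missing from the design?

A resistance reading reflects what the synthetase could do with the substrate it met, including any tags present then. That is why a FLAG/His6 reporter that works with NisBC needs HA in place of FLAG when it is expressed with ProcM. In my preparation, though, FLAG goes on after the ring has closed and the peptide has been purified. ProcM never encounters it, so changing it would gain me nothing. I will ligate FLAG as planned and assign the batch 100 times its digested signal divided by its mock-digested signal.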